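Viability PCR is meant to count living microbes, using a dye that enters dead cells and stops their DNA from amplifying. In salt-loving Halobacterium, some dead cells count as alive, partly because brine weakens the dye and probably also because a protein coat obstructs it. Any reagent kept from its target can give a false answer.

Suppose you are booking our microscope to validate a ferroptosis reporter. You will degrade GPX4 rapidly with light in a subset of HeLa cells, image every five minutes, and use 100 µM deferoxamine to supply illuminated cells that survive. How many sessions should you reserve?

Your count depends on a control in which something added outside must work inside, and poor entry would leave those cells effectively untreated. Like the dye, deferoxamine faces a barrier, here the cell membrane. It can spare neighbors while triggered cells die, probably using internal iron, so a sound reporter could appear to fire in your negative control. Hours of pretreatment are no dependable cure.

Results differ between labs, so book one pilot first. Compare deferoxamine with membrane-permeable 2,2′-bipyridyl, both at 100 µM, and 0.1% DMSO. Add bipyridyl 30–60 minutes before illumination, leave it in, and include unlit wells to check toxicity. Score triggered cells separately, then reserve replicate sessions using whichever chelator protects them.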